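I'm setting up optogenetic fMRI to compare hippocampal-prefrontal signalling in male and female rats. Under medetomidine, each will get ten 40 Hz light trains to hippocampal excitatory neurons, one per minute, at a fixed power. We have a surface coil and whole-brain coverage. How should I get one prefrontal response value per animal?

Best answer: Fixing the input doesn't guarantee a single kind of response. Near a threshold for self-sustaining activity, some subjects tip over and others don't, and the consequences can outlast the activity itself. Their combined average may describe neither kind.

Electrical fimbria/fornix stimulation seems to behave this way. Roughly half of sessions show a first hippocampal response that lingers, probably owing to afterdischarges. Later hippocampal responses are bigger, and prefrontal ones can be smaller. Should light do likewise, whichever sex drew more of those sessions could look more weakly connected, even with train one removed.

That's only a suspicion for your preparation, but it means starting in the hippocampus. Have someone unaware of sex plot how long each first response takes to recover, with slow signal changes left in. Confirm afterdischarges electrically in a subset if you can. A single pattern needs no division. If there are two, label the sessions and apply those labels to the prefrontal data.

Then calculate each response as 100 × (signal / baseline − 1), using the preceding 12 seconds. Average trains five to ten, provided they are stable, and compare sexes within a class. Susceptibility could itself differ by sex, so include the class frequencies and the pooled comparison.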